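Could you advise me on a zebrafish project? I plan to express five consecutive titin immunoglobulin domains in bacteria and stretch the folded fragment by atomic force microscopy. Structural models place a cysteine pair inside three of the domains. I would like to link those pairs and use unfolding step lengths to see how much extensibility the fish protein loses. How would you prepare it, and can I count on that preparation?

Try three conditions before committing the batch. In rabbit titin I65–I70, peroxide by itself closes few buried pairs even in three days, whereas peroxide with copper at room temperature oxidizes most domains overnight. Watch for the same resistance in yours.

Split protein in buffer without reductants or chelators. Leave one portion untreated, give another 0.3% hydrogen peroxide, and give the last that peroxide plus 1 mM CuCl₂. Hold them all overnight at room temperature, clean them up identically by size exclusion, and look for damage by intact mass and aggregation. Compare the proportions of shortened steps, using enough force and time to unfold reduced domains and ignoring delayed rearrangement steps.

Is copper certain to work? No. It works for the rabbit constructs, but its success in other proteins, fish titin included, is not established. Your comparison will identify a useful treatment without explaining its action.

If neither treatment works, repeat with a warmer incubation and soften any TCEP step. If a copper-free portion is oxidized enough, use that condition. Otherwise, adopt copper if it raises the yield.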